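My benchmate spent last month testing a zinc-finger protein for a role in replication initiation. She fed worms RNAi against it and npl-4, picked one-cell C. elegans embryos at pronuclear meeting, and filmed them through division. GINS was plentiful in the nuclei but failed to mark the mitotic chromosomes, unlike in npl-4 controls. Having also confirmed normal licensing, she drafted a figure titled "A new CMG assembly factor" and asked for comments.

Her movies begin at pronuclear meeting, well after the stage that could justify that title. By mitosis, embryos lacking an activator can have as little chromosomal CMG as embryos that never assembled it. She should repeat the depletion without npl-4 RNAi, filming GINS and histone in the female pronucleus from meiosis II exit. Both failures extend the condensed state, but they differ in what is bound. An absence of GINS on those chromosomes would support her title. Sustained GINS, together with CDC-45, would suggest that she has found an activation factor.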